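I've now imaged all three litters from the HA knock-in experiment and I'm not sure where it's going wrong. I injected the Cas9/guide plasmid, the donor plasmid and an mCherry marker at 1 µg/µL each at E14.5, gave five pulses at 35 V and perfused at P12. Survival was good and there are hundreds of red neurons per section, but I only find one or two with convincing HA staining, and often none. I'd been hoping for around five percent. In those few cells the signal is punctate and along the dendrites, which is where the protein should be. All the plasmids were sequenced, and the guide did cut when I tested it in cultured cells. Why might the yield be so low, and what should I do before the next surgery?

My best bet is that editing starts too late, assuming your donor uses homology-directed repair. That requires cycling cells, and many targeted at E14.5 stop dividing before plasmid Cas9 accumulates. The correctly localized puncta suggest the design can work.

In order, I'd consider these causes:

1. The repair window is too short. Electroporate at E12.5 to E13.5, at about 30 to 35 V, accepting more deep-layer labeling. If you need layer 2/3, stay at E14.5 and deliver Cas9 protein precomplexed with guide.
2. You're detecting only the brightest cells. Endogenous protein can be faint, so try antigen retrieval and tyramide amplification, and limit future postfixation to about two hours.
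3. The donor is inefficient or gets recut. Check that insertion destroys the guide target, the cut lies within about 10 bp of the insertion site, and the arms are roughly 0.5 to 1 kb.
4. Some red cells never received Cas9. A small marker can reach earlier-born, deeper neurons that a large Cas9 plasmid misses, though this alone is unlikely to explain your shortfall. Check by staining for Cas9 two days after electroporation, and size-match the marker or put it on the Cas9 plasmid.

Before operating, restain spare sections, using the opposite hemisphere to judge background. A large increase points to detection. Otherwise, sequence the locus from red tissue, ideally sorted cells. Plentiful indels implicate repair, while few suggest poor Cas9 delivery or cutting in vivo and call for another guide or Cas9 protein.

If yield stays low, try a homology-independent donor, as in HITI or ORANGE, which works in postmitotic neurons. Five percent may be optimistic for this locus.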